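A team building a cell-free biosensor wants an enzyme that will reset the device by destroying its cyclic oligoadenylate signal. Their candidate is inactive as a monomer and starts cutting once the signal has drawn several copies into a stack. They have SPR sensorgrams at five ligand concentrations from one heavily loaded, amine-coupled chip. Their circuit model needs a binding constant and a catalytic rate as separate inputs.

Begin with what changes the response R. Ligand at concentration C fills empty sites, and leaves either intact or as weakly binding fragments. If a fraction f of bound ligand sits in active stacks and fragments escape quickly, then roughly

dR/dt = kon × C × (Rmax − R) − (koff + f × kcat) × R.

This has the ordinary 1:1 form, so a good fit gives no warning. Yet the fitted off-rate includes cutting, giving

KD,app ≈ (koff + f × kcat)/kon = KD × (1 + f × kcat/koff).

When koff is small, even slow cutting can inflate KD by an order of magnitude or more, however snugly stacks seem to enclose the ligand.

The remedy is to push f towards zero by separating the monomers. Couple twofold protein dilutions from 1 µM to about 30 nM, and fit both the natural signal and a verified non-cleavable analogue on each surface. Plot KD against immobilised RU, and give the circuit model the natural signal's low-density plateau.

This explanation has had little testing, so check that the analogue stays flat and matches that plateau.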